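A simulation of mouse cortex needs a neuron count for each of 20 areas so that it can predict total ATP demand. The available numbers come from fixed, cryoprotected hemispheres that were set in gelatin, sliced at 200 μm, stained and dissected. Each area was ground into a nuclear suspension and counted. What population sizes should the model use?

Each count equals the true number times the fraction surviving slicing and dissection. That fraction can be just 0.70-0.75 without visible loss, and predicted ATP demand inherits the deficit. Assuming symmetry and uniform loss, an unsectioned opposite cortex supplies the true total, so multiply each animal's areas by F = intact total / regional sum.

Lacking that control, enter about 1.4 times each count, labeled as an estimate using a borrowed factor. Support for this value is thin, so run the model across at least 1.25-1.6 and calibrate on paired hemispheres when possible.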